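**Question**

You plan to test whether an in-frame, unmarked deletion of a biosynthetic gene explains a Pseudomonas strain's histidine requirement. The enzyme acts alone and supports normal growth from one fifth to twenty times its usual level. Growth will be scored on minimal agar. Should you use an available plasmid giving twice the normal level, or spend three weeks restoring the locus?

**Model answer**

Polarity is the customary worry, but an unmarked in-frame deletion makes it unlikely.

Supplying a protein need not restore its function, since partial progress can resemble completion. In cohesin assays, DNA held in an unfinished loading intermediate survives cold washes as though fully loaded. Similarly, added parB copies can give normal-looking protein levels in P. aeruginosa without repairing segregation, possibly because partition needs a balance too fine for blots to show.

Such a gap requires some demand that expression leaves unmet. This enzyme has no partner, and twice its usual level lies well within the range that supports growth. Use the plasmid, plate it beside wild-type and empty-vector controls, and read growth without histidine as complementation.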